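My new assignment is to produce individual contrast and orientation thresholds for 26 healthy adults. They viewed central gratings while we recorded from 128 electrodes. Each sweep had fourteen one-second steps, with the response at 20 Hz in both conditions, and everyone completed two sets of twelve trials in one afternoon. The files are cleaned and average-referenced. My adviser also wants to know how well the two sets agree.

These thresholds will depend on how far weak responses stand above noise, so the reference deserves the most thought. The whole-head average protects amplitude, but it keeps shared posterior background and can spread distant muscle artifacts. If the response is focal, a nearby reference can remove proportionally more noise than signal.

First I'll repair any remaining bad channels, since one would weigh heavily in a small cluster. I'll also confirm that the current maps peak compactly near Oz. A broad or lateralized response, or mostly independent channel noise, could erase the advantage.

Next I'll subtract the mean of Oz, O1, O2, POz and Iz from all channels. Oz becomes 0.8 × (Oz − mean of the other four), an approximate Laplacian. The 0.8 drops out of the z-score, so including Oz does no harm. I should expect lower amplitudes.

Within each set, I'll average trials in the time domain, step by step, and then extract the Fourier amplitude at 20 Hz. The bins are 1 Hz apart, so my noise bins are 13 through 18 and 22 through 27 Hz. Then z = (20 Hz amplitude − their mean) / their standard deviation.

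For every participant and condition, I'll pick the one electrode with the greatest mean z across the seven most visible steps. Averaging the five cluster waveforms would give exactly zero.

Going from strongest to weakest, I'll set the threshold at the last nonsignificant step where at least three of the four steps before it exceed z = 2.33.

Support for this choice is limited, so I'll redo everything with the whole-head average. For each stimulus type, I'll compare z-scores, failed estimates and ICC(3,1) between sets, bootstrapping participants for intervals on the differences.

My report will describe within-session reliability only. Stability across days needs another visit, and calling these perceptual thresholds would require separate behavioral validation.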